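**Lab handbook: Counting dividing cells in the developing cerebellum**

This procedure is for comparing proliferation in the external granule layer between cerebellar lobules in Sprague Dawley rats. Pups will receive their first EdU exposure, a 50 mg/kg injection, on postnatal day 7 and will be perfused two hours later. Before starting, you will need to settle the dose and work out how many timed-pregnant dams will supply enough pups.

Ordering from colony averages is standard, but it overestimates yield when pregnant dams receive more than 25 mg/kg EdU, because their litters are smaller. Here exposure begins a week after birth, so that flaw doesn't apply.

1. Divide the pups needed by your usual day 7 litter size and round up, since these pregnancies are untreated.
2. Weigh each pup, because the dose depends on body mass.
3. Inject the planned 50 mg/kg and perfuse two hours later. Litter size is already set, so keep the usual dose.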